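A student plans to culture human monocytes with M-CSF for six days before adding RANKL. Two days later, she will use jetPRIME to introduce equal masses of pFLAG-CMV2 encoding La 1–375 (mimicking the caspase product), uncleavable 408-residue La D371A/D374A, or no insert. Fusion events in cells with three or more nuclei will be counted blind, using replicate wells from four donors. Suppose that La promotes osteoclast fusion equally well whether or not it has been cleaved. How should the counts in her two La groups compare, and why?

Both constructs add La to the endogenous pool, so each effect is measured as a rise above empty vector. If cleavage makes no difference, similar amounts of either protein should produce similar rises.

Equal DNA masses need not give equal expression. Here, however, the promoter, tag and delivery are shared, and the inserts differ by only about 100 base pairs in a plasmid of roughly 6 kilobases, a copy number difference of about 2%. Protein stability could differ, but the gap would probably need to be substantial to show in fusion counts, and nothing given predicts that. An anti-FLAG blot would check it.

Location also deserves thought, since La 1–375 loses the C-terminal nuclear localization signal and might reach the surface more readily. However, the natural caspase product loses the same sequence. If that loss improved fusion, cleavage would matter, contrary to the supposition.

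The two La groups should therefore give about the same fusion counts, with both above empty vector provided that La is limiting and enough cells are transfected. The D371A/D374A substitutions prevent a processing step that, on this assumption, fusion does not need.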